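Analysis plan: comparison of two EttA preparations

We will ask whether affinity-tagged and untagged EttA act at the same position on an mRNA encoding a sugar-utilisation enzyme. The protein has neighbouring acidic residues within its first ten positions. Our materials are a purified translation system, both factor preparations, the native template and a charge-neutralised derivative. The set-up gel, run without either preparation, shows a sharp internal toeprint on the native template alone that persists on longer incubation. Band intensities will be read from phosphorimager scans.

The primary outcome will be loss of the existing internal band when active factor is added. We considered including the ATPase-deficient trap EttA-EQ2, which is warranted when an acidic motif gives no signal without factor, presumably through ribosome loss. Our complex is visible and persistent, so that arm is omitted.

Each template will receive buffer, tagged EttA or untagged EttA, with proteins at 5 µM. Ribosome-free lanes will identify stops caused by the RNA itself, and retapamulin lanes will identify initiation. We will assign P sites against sequencing ladders, about 15–16 nucleotides upstream of each stop.

A band will qualify as motif-specific only if it is missing from the identically treated neutralised template. Its background-corrected intensity will be divided by total lane signal and compared with the buffer value from the same gel. If both preparations clear the same qualifying band, we will report that both rescue a stable stall at that position. We will not attribute the stall to an individual residue without testing single substitutions in a reporter.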